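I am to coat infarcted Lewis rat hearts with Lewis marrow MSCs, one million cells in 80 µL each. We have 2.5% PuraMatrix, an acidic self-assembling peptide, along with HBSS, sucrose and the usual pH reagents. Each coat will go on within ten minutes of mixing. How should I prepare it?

Rejection is no concern, since donors and recipients share an inbred strain.

What needs thought is that the carrier sets in response to its surroundings. Making such a material comfortable for cells can also set it early, and it probably must finish assembling on the tissue to hold together. Here the tempting comfort is NaOH. At pH 7 the peptide clumps and more MSCs die. Sonicating the clumps restores viability, but that material passes a tilt test and then leaves the heart within an hour. I would be following rats that were barely treated.

So I won't neutralize. The mixture with HBSS sits at pH 4–5, which these cells tolerate for an hour. I'll sonicate the stock to thin it and bring 26 µL to 40 µL with concentrated sucrose, giving about 10% sucrose. With the heart exposed, I'll gently mix in the cells in 40 µL HBSS, for 0.8% peptide, and apply it dropwise. In the first animals I'll confirm that labeled cells remain an hour after closing.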